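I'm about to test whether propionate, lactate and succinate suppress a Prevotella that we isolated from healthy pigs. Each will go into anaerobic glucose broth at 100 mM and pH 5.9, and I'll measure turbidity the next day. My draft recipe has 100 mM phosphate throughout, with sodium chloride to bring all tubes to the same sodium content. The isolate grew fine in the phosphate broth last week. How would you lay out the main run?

The customary design uses one strong buffer, cleared by an acid-free pilot, but that pilot cannot show what buffer and acid do together. Otherwise harmless phosphate can sharply increase inhibition, or make a mildly beneficial acid suppress growth. This has been little studied, so check it in your isolate.

Prepare sixteen media by pairing your three acids and a no-acid control with 0, 10, 50 and 100 mM phosphate. Give each a blank and three independent inocula. Set pH after mixing, then measure it after sterilizing and gassing, and again after growth.

Drop the sodium top-up. It raises ionic strength, a possible cause, without equalizing it, because much of the succinate is doubly charged. Use separate salt-only tubes matching each acid's ionic strength, roughly 0.10 M for propionate or lactate and 0.25 M for succinate.

Within each phosphate level, divide blank-corrected readings by the no-acid value, then test the turbidities for an acid-by-phosphate interaction. Adopt the least phosphate that holds pH within 0.2–0.3 units. If neighboring levels tell different stories, present them all with their final pH, because acidification could also account for that.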